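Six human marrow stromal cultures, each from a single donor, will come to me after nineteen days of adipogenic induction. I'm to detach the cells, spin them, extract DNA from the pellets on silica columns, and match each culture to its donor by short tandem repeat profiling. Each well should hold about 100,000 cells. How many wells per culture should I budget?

Most people would worry about lipid spoiling the PCR, but the column washes deal with that.

Pouring off the supernatant does select among cells, and selection distorts a result if what leaves differs from what stays in the property measured. Mitochondrial preparations from parkin-deficient flies understate damage, probably because the worst organelles are spun into the waste. Likewise, cultured adipocytes may pellet, as six-day OP9 cells do, or float, as human marrow ones can, and no one knows why. For counts or sizes, I'd have to examine both fractions.

So I may well lose my fattiest cells. But I'm asking whose cells these are, and a floating adipocyte has the same donor alleles as its undifferentiated neighbour. Profiling needs about a nanogram of DNA, a few hundred cells' worth, so even a heavy loss leaves plenty. I'll budget one well per culture, discard the supernatant and extract the pellet as usual.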